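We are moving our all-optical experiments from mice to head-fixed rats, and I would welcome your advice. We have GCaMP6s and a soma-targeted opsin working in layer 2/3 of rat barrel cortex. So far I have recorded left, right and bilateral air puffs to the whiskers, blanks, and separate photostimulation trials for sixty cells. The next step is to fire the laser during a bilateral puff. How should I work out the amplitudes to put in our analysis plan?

Write down two provisional predictions: the full sum for cells strongly driven by contralateral puffs, and a reduced sum for untuned or ipsilateral-preferring cells. In mice, touch recruits inhibition, yet well-driven targets still come out about additive. A single correction for all sixty cells would set their expected amplitude too low, while plain addition would overshoot for the rest.

Use your existing trials to fix the classes, with ROC comparisons of left against right for preference and puff against blank for responsiveness. Expect the driven class to be a small minority.

Next, run a pilot that shuffles light, puff, paired and blank trials. For each class and session, calculate the shortfall as the light response plus the puff response minus the paired response. Your starting guesses are zero for driven cells and about 0.1 ΔF/F for the others.

Those guesses have a narrow basis even in mice, and rats may differ. Plot shortfall against responsiveness to see whether it fades towards zero in the best responders, and put your rat values in the final plan.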